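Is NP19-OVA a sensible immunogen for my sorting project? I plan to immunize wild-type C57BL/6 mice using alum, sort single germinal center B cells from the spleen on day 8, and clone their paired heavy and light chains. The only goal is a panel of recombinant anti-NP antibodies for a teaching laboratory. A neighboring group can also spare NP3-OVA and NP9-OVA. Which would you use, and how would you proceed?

Every cell you intend to keep is an NP binder, and that settles the choice. NP19-OVA drives day 8 germinal centers so far toward NP that OVA binders amount to less than about 2%. This causes trouble when someone wants to know whether a gene alters the contest between the two specificities, because one contestant is nearly missing. Your neighbors' lighter conjugates suit that question. For collecting anti-NP receptors, the imbalance is useful.

The ordinary workflow will do:

1. Mix the conjugate 1:1 with alum and give each mouse 100 µg intraperitoneally under your approved animal protocol. Keep an unimmunized mouse to help set gates.
2. On day 8, prepare spleen suspensions, lyse the red cells and filter. Keep the samples cold and block Fc receptors.
3. Stain with a viability dye, a B cell marker such as B220, germinal center markers such as Fas and GL7, and NP-PE at 1:200. Include a control stained with unconjugated PE to gauge binding to the fluorophore itself.
4. Gate on live, single germinal center B cells, and sort the NP-positive ones individually into lysis buffer containing RNase inhibitor. Freeze the plates promptly.
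5. Reverse transcribe, then amplify and sequence the heavy and light chain variable regions. Make sure your primers cover lambda chains, since the primary anti-NP response in C57BL/6 mice relies heavily on lambda 1.
6. Clone matched pairs into expression vectors and produce the antibodies.
7. Test each by ELISA on NP coupled to an unrelated carrier, such as BSA, alongside that carrier alone. Retain those that bind only the haptenated protein.

Receptors collected this early generally carry few mutations, so expect many related sequences and pick a varied set for your class. You have no need for OVA tetramers or a second immunization arm. Go ahead with the NP19-OVA.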